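A cell biologist would naturally expect a GFP control to ignore an added transfer RNA whose codon it almost lacks. Yet one threonine transfer RNA boosts it anyway, perhaps by reading related codons, so dividing by GFP shrinks the target gene's apparent response. How a reference behaves has to be established by measurement.

**Exercise**

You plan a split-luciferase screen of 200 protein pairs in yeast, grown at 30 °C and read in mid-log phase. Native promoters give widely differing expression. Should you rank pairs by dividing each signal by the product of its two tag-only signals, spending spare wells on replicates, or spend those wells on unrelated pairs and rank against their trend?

**Solution**

The first option takes a reference on trust, with the tag-only product in GFP's position. No treatment disturbs this reference, but division presumes that background is proportional to it. With split-intein luciferase, background can grow much more gently, so division removes too much from abundant pairs and their interactions get missed. The yeast assay may share this fault.

Choose the second option, which also tests that suspicion. Run roughly 80 unrelated pairs alongside the candidates, covering their range of products. Fit log signal against log product for the unrelated pairs alone. A slope clearly below one means that division would overcorrect. Rank the candidates by their height above the fitted line.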